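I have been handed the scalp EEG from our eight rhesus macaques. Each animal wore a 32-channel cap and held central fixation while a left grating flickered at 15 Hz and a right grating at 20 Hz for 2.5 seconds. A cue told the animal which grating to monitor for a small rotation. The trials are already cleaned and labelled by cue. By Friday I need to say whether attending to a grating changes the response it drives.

My first thought is to pool the cues and take the strongest channels opposite each grating. That avoids circularity, but it assumes attention just multiplies a fixed scalp pattern. The difference could lie on the grating's own side while the response peaks opposite it, and I would miss it. Evidence for that pattern is thin and comes from humans, and contralateral gain also occurs, so I need to test both hemispheres.

I will drop the first 0.5 seconds, then detrend and Fourier transform the remaining two, which hold 30 and 40 whole cycles. From each condition's single-trial complex coefficients F, I get evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, at every channel. Each animal then contributes an attended minus unattended map per grating and measure.

The step that matters most is a cluster-based permutation test over the entire cap. I will define neighbours from our layout, including links across the midline, compute paired t-values, threshold at p < .05, and sum adjacent values of the same sign. Then I will randomly flip the signs of whole animals' maps, saving the largest absolute cluster sum each time. Normally I would do this at least 1,000 times, but eight animals allow only 256 patterns, so I can use them all. An observed cluster must exceed the 95th percentile in absolute value, with further correction for my four tests.

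To compare measures, I will average within clusters, convert power to amplitude, and calculate (attended − unattended)/(attended + unattended). Choosing each animal's channels from the other seven keeps selection from inflating this.

Friday's figure should show attended, unattended, and difference maps together. A difference shaped like the response fits simple gain, while a displaced one suggests a changed topography. I will claim neither exact borders nor cortical sources.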